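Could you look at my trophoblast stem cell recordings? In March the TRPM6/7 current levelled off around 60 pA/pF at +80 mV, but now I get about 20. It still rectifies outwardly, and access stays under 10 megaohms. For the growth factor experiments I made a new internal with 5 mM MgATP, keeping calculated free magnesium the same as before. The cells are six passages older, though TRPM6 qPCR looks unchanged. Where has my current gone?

My best bet is the 5 mM MgATP. Mg-nucleotides inhibit TRPM7 beyond the effect of free magnesium, so matching free magnesium doesn't make the two internals equivalent. Overexpressed TRPM6/7 can resist MgATP, but in these cells TRPM6 gives only partial protection, possibly because some channels are TRPM7 homomers. Expect 5 mM to leave roughly a third of the nucleotide-free current, which fits your drop from 60 to 20 with the same rectification.

Alternate the March and new internals on the same day and passage, about five cells each, recording to a full plateau. If the March recipe restores roughly 60 pA/pF, you have your answer. For the growth factor work, try 1 mM MgATP with low free magnesium, and use that in every group. That should preserve most of the current, but confirm with a positive control that it supports your signalling. Alternatively, treat intact cells first and record without ATP, which suits lasting changes but may miss acute signalling.

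If only the new internal is poor, even with less ATP, check its pH and magnesium calculation. ATP can acidify the solution, which also inhibits the channel, so adjust to pH 7.2 after adding it. Make sure the calculation counts the magnesium supplied by the salt itself.

If both internals give 20 pA/pF, suspect the cells, since unchanged TRPM6 mRNA doesn't establish surface expression. Compare capacitance and raw current with March, because larger, differentiating cells can lower the density. Then thaw an earlier passage into fresh FGF4 and heparin, and confirm that bath calcium and magnesium still match your March recipe.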